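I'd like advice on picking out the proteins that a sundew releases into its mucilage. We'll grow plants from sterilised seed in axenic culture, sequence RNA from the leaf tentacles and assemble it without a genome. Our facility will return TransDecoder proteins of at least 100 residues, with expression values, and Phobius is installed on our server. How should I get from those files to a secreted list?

Microbial sequences are the usual worry with sticky leaves, but axenic culture takes care of them. I would look instead at the front ends of your proteins, which will be inferred rather than observed. When classification depends on something lying near an end, padding that end can disguise it.

Here the padding would be untranslated sequence that TransDecoder reads as protein. Behind it, a real signal peptide can look to Phobius like a membrane helix, so a digestive enzyme could be filed as a membrane protein. This happens in invertebrate assemblies, and a second pass should show whether it affects your plant.

Run Phobius on everything, including 5′-partial ORFs. Wherever it reports an early helix and no signal peptide, search upstream from the helix for the closest methionine, delete what precedes it and run Phobius again. Keep the edit only if a signal peptide emerges. Because a shortened membrane anchor can also pass, check that plant homologs begin near the new start. Pool both sets of positives, and remove proteins with remaining helices last.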